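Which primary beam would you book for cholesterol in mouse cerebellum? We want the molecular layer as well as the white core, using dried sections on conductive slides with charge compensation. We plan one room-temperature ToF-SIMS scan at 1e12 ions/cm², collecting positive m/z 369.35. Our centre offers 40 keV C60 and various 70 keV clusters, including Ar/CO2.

People usually ask about charging first, but your mounting and compensation cover that.

Consider instead that your shots are rationed. Whenever that is so, what counts is useful ions per shot, which combines the amount dislodged, the share ionised and the share left unbroken. Choosing on the last alone would lead you to Ar/CO2, which shows very little cholesterol in cerebellar grey matter. Your molecular layer would look falsely empty.

The beam that fragments less can give fewer counts: here C60 beats Ar/CO2 at m/z 369, with heavier sputtering a plausible but unproven reason. Still, some labs barely see grey matter with C60 either, so book water clusters first. Divide beam energy by 0.20 eV/u times 18 u, giving roughly 20,000 molecules. Water wins on pure films and for negative ions, but may not beat C60 on your tissue in positive mode. Confirm on a spare section at equal dose, averaging five grey and five white areas per beam.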